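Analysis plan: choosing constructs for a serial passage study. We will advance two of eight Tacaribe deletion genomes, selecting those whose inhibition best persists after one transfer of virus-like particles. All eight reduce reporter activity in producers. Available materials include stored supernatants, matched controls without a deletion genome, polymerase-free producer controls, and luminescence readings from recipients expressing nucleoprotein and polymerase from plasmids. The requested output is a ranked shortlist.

Ranking will use a new transfer onto untransfected recipients, because surplus nucleoprotein and polymerase can make effective inhibitors look inactive despite reduced minigenome packaging. Each construct's score will be its signal divided by the matched control signal, and the two lowest will advance. Scores will count only if that control clearly exceeds polymerase-free background and decreases on dilution. If signal is inadequate, we will titrate helpers and retest dilution. Since evidence for masking is limited, supplemented recipients will receive the same supernatants in parallel and be scored separately.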